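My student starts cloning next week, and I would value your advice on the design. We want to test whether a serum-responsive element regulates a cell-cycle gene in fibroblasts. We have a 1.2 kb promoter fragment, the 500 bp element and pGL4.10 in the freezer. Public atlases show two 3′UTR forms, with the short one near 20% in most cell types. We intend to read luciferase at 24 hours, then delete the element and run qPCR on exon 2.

Test the promoter and element with two different 3′ ends, the vector's SV40 polyadenylation site and your gene's proximal site. The atlas figures suggest the latter is weak. An enhancer can increase finished mRNA by helping cleavage at such a site, whereas SV40 works too well to reveal any help. This is established for very few enhancers, so treat it as a hypothesis.

1. Make SV40 constructs lacking (A) and containing (B) the element.
2. Derive C and D from them by swapping out all of the SV40 site for around 100 bp of proximal-site sequence, preserving processing elements on either side. Avoid the full UTR, which introduces stability effects.
3. Deliver equal moles and normalize. Read transcription from B/A, processing from (D/B)/(C/A), and overall gain from D/C.
4. Verify any gain using linearized plasmids and random-primed cDNA from DNase-treated RNA. Downstream signal relative to luciferase should drop, with half-life and start site unaltered.
5. In the deletion experiment, add a long-UTR amplicon and compare starved with serum-stimulated cells. Exon 2 alone could stay level through an isoform switch.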